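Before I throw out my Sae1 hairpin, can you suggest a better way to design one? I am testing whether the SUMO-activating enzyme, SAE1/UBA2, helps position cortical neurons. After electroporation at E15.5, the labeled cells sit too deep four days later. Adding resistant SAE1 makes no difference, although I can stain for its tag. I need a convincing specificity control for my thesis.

Keep the hairpin for now. SAE1 works only with UBA2, and your neurons may lack enough free UBA2 to pair with the added protein, although you never targeted it. Tag staining does not demonstrate assembly, so this failure cannot establish an off-target effect.

Beside your non-targeting control, repeat the knockdown with vector, resistant SAE1, UBA2, and both cDNAs under matching promoters. If only the combination returns cells to control positions, that supports specificity. I cannot promise this enzyme needs both added, but the comparison will show you.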